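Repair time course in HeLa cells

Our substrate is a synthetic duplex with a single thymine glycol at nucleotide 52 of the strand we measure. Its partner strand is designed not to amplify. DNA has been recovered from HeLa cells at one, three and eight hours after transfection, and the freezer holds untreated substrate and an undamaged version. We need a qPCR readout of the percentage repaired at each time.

Most people would first put primers on either side of the damage and expect it to stop the polymerase. Taq gets through often enough that unrepaired DNA can look several percent repaired, obscuring early repair.

1. End the test primer opposite nucleotide 51, with its penultimate A opposite the lesion. Covering thymine glycol this way strengthens the block, delaying damaged templates by roughly five to six cycles.
2. Use non-proofreading Taq. Proofreading leaves only about one cycle of separation, possibly because the primer gets trimmed.
3. Screen ends opposite nucleotides 53 through 50 on both pure stocks, since evidence across sequences is thin. Keep the widest gap that leaves undamaged DNA amplifying efficiently.
4. Run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C, to widen the gap. Start with 1 attomole to 1 femtomole of template.
5. Subtract the Ct of a lesion-free amplicon on the same molecule to adjust for recovery. Subtract the undamaged control's corresponding difference to obtain ΔΔCt.
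6. Assuming near-perfect doubling, calculate f = 2^(−ΔΔCt). Report 100 × (f − b)/(1 − b), where b is f for untreated substrate, to remove the remaining background.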